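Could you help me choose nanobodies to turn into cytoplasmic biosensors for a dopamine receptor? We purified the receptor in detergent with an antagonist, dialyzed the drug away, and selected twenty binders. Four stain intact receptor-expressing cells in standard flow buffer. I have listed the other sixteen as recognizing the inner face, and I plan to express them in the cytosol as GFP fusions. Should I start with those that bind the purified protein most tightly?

Check that list before cloning. Some of the sixteen may bind the outer face only when a drug occupies the pocket, often the purification drug, despite your dialysis. Those would fail as cytoplasmic sensors.

Restain all twenty on intact cells with vehicle, your exact purification antagonist, an agonist, and two dissimilar antagonists. Keep each drug saturating, typically at 5 µM, through washes and acquisition, with matching receptor-negative controls. Set aside clones that stain specifically in any condition. Test the remainder on permeabilized cells, and rank the confirmed intracellular binders by affinity.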